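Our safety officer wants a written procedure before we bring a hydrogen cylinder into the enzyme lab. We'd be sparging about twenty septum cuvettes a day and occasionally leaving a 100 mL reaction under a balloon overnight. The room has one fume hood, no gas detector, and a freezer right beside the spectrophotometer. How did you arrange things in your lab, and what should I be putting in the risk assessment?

I don't have a lab of my own, but I'd do all sparging and balloon work in the hood and carry only sealed cuvettes to the spectrophotometer. Your demand is tiny, so consider a hydrogen generator or a 2 to 10 L cylinder.

The assessment should cover these points:

- Hydrogen burns at 4 to 75% in air, ignites from static and has an almost invisible flame.
- The worst case is the whole cylinder leaking. A full-size one holds about 9 cubic metres, so compare yours with the room volume, aiming below 1%.
- Secure the cylinder upright, with a hydrogen regulator, flow restrictor and flashback arrestor. Leak-test after each change and close it after use.
- Sparge at about 10 to 20 mL/min, inserting the vent needle first and wearing eye protection.
- Ordinary freezers can spark, so keep gassed samples out and move yours if it adjoins the hood.
- Overnight, flush with nitrogen first and use one small, secured balloon, with the hood running and a contact notice posted.
- Fit a ceiling-level detector alarming at 0.4% hydrogen.
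- For an alarm, fire or hood failure, close the supply if safe, leave and call for help without touching switches.

Ask whether the hood slows or switches off at night, since your overnight work depends on it.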